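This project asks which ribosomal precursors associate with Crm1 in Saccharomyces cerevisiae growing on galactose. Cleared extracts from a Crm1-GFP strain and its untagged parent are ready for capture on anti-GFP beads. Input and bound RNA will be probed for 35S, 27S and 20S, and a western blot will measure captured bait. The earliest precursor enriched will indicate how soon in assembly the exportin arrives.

Bands arise only from particles that stay on Crm1 through binding and washing. Standard Tris/acetate/magnesium/Triton buffer can lose all three precursors, although it serves assembly factors well. Both steps will therefore use 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, with RNase and protease inhibitors and without added Ran. We will interpret missing 35S only if the known cargoes, marked by 20S and 27S, are enriched. Recovery of bait alone will prompt a comparison of complete buffers on a divided extract.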